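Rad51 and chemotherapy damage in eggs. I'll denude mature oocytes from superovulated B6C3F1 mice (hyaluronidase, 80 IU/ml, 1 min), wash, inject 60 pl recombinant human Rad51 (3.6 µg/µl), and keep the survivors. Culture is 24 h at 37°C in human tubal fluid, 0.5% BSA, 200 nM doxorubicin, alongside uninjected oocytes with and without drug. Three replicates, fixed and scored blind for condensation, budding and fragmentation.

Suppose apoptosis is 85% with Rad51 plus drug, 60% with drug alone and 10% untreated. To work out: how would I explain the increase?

Let's write down what separates the 85% group from the 60% group. One received Rad51, but it also received a puncture, storage buffer, extra volume and more handling. Both comparison groups are uninjected, so all of those are bundled into the same 25 points.

Could injection alone be large enough? A mouse oocyte is roughly 75 µm across, so it holds about 220 pl. We're adding 60 pl, over a quarter of its volume, where a usual injection is roughly 5 to 10 pl. That could disturb the spindle, calcium balance and osmolarity, particularly if the stock contains glycerol or high salt. Keeping survivors removes the eggs that lyse immediately, but leaves those with sublethal injury. To go from 60% to 85%, we need to tip over 25 of the 40 eggs per hundred that would have withstood the drug. That's substantial, but quite plausible with this volume in ageing eggs already at a partly lethal dose. Injection can also activate eggs, giving fragmentation that we'd score as apoptosis.

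Now let's consider the protein. We're delivering about 216 pg, which at 37 kDa gives roughly 20 µM inside the cell. Such an excess could coat undamaged DNA or stall repair, so Rad51 toxicity is possible. However, it might occur without doxorubicin, and it would say little about Rad51's normal role.

So we can say that the injected eggs die more often, but we can't attribute that to Rad51, and injection stress is the first explanation to exclude. We need buffer-injected, inert-protein-injected and Rad51-injected groups at matched volume, each with and without drug, ideally at 10 pl or less and with immediate losses recorded. If the injected controls also reach about 85% with drug, the procedure explains the increase. If they stay near 60%, Rad51 is implicated, and its drug-free arm separates toxicity from sensitisation. If they exceed 85%, Rad51 is actually protecting.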